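A bat at a cool roost can leave for its evening flight with its skin still cold. Ecologists who take that reading as normal warmth set their torpor threshold too low, and miss torpor. A reference distorts a comparison whenever it moves in a way that the calculation doesn't allow for.

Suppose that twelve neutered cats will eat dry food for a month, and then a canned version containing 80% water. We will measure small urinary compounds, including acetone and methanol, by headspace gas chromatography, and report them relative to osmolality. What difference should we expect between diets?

As the cool roost lowers the bat's reference, wet food should lower ours. Division allows for this only if the measured compound falls in step. If osmolality goes from 2,000 to 1,000 mOsm/kg while acetone stays level, acetone seems to double, suggesting ketosis where there is none. Volatile compounds may behave this way, although that remains a suspicion to test in cats.

The bat needs a better reference, whereas here each compound must be shown to suit the reference. Confirm first that it is quantifiable in the most dilute canned-diet samples, and never divide a constant substituted for a nondetect. Then confirm that its raw concentration tracks osmolality, using a log-log plot for each diet and for both together. Divide where the slope is near one. Where concentrations occupy a narrow, level band, record that and compare them without division.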